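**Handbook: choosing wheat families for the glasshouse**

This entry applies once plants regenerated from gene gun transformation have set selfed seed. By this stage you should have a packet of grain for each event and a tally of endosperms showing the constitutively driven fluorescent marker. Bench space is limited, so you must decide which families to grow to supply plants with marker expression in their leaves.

1. **Germinate embryo halves from every candidate event, including halves from dark grains.** Endosperm tallies alone overpromise, because an inherited marker can shine there and stay off in the seedling. Do not exempt 3:1 families, which can also disagree.
2. **Record endosperm and seedling fluorescence under one grain number.** Similar totals can hide individual mismatches.
3. **Divide the number positive in both tissues by the number of scored seedlings from positive endosperms.** Multiply this fraction by your stock of positive grains to forecast that event's yield. Each event needs its own figure because losses are very uneven.
4. **Test enough grains.** With no failures among n positives, the 95% upper failure limit is about 3/n, so thirty perfect matches still allow 10%.
5. **Retain several independent events.** The average loss is near a tenth, although this provisional figure may not suit your construct. A few families lose everything, however much you sow.
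6. **Select on leaves and recheck the next generation.** Leaves are where you need the signal, and it may not persist.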